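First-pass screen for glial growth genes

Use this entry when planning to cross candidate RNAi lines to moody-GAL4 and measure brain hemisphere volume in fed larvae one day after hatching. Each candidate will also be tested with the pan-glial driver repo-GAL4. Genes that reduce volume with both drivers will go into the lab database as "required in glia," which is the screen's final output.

1. Check the claim being recorded. Naming a subtype would require counting labeled glia, since moody-GAL4 marks most subperineurial glia and approaching half of neuropil glia in these brains. "Required in glia" holds for either population, so skip the mapping.
2. Rear driver-only and RNAi-only controls alongside the knockdowns, because background, food and age affect brain size.
3. Confirm hits with an independent hairpin, to guard against silencing an unintended gene.
4. Enter confirmed hits as "required in glia" and move to the next batch.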